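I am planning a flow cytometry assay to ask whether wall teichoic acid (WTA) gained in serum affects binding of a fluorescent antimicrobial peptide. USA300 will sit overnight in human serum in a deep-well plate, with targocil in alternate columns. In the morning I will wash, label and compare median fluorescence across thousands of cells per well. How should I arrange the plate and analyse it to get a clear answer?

The usual approach is to compare drug and solvent wells and read matching histograms as no role for WTA, but that assumes the drug stopped the polymer from accumulating. USA300 roughly doubles its WTA during 16 hours in human serum at 37 °C, without dividing, and 128 µg/ml targocil leaves D-alanylated WTA above the broth level. Collecting more events would only give me a more precise comparison between two populations that both carry extra polymer.

I'll give separate columns to serum with solvent, serum with tarocin A1 at 64 µg/ml, and serum with tunicamycin at 128 µg/ml. Both drugs prevent the rise in this system, and they will be present throughout. Any targocil wells become an additional arm.

Peptide fluorescence cannot also serve as proof that WTA was blocked, because their relationship is what I am testing. I therefore need enough matching wells to pool for extraction, plus a sample of the exponential broth inoculum. I'll plate for viable counts at the start and finish.

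From equal cell numbers of each condition, I'll extract WTA, separate it on a 20% native polyacrylamide gel, and stain with 1 mg/ml alcian blue. The same extracts will go into an enzymatic D-alanine assay.

If untreated serum gives no rise, the plate cannot answer my question. If it does, I'll calculate (inhibitor − broth)/(serum − broth) for each drug. A result near zero with steady counts qualifies that arm. High WTA with targocil but not tarocin A1 means my targocil dose is insufficient. High WTA with both means neither is validated on my plate.

Unchanged fluorescence in a qualifying arm would argue against a role for the extra WTA, leaving the role of the original polymer open. I'll base the cytometry conclusion on those arms alone.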